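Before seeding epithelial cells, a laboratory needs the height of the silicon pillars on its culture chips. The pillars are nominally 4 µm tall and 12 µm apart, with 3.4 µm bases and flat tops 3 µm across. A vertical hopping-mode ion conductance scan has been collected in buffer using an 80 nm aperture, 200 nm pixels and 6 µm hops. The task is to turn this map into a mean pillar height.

The calculation follows from how each pixel is recorded. The pipette descends until a nearby surface reduces the ion current to the setpoint, and the instrument stores that position.

A surface facing the aperture restricts current strongly, whereas a wall parallel to the pipette barely does. A feature can consequently vanish when its walls are within a few degrees of vertical and its apex is no wider than the aperture and well below the pixel spacing. That combination calls for a tilted approach.

Here the wall angle is arctan[(3.4 − 3)/(2 × 4)], or 2.9°. However, each top is 3 µm wide, spanning 15 pixels and nearly 40 aperture diameters. It will stop the pipette just as the floor does, so the vertical scan is suitable.

Let d be the gap at which a flat surface produces the setpoint current. Over a floor at position s, the recorded value is z(floor) = s + d. Over a pillar of height H, it is z(top) = s + H + d. For like surfaces at the same setpoint, subtraction cancels the gap and gives H = z(top) − z(floor).

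The usual analysis follows directly.

1. Confirm the clearance. The 6 µm hops exceed the nominal height by 2 µm.
2. Fit a plane to floor pixels well away from the pillars, and subtract it from the whole map.
3. Take the median of the central pixels on each top. Exclude the rim, where the pipette's finite width distorts the outline.
4. Subtract the median of the nearby open floor to obtain that pillar's height.
5. Average across pillars, and report their number and standard deviation.
6. Verify the vertical scale and noise with a calibration grid.

The apparent edge profile should not be taken as the true wall shape, but the height depends only on the tops and floor, both of which are measured reliably.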